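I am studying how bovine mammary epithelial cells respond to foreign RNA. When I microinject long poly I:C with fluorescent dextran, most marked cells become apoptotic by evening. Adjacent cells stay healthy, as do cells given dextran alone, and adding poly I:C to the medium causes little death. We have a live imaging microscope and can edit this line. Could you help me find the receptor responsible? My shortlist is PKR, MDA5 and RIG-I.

Add endosomal TLR3 and its adaptor TRIF to your list, and above all test them together with PKR. In HeLa cells, TRIF signalling barely kills until PKR arrests translation and depletes cFLIP, a short-lived inhibitor of caspase 8. Your harmless medium control could therefore conceal a major contributor. Healthy neighbours cannot tell you what happens in an injected cell's endosomes.

1. Inject wild-type cells and PKR, TRIF, PKR/TRIF and MAVS knockouts. Track individual cells from 3 to 24 hours, because a late count can miss delayed death. Cooperation predicts partial protection without TRIF and full protection in the double knockout.

2. Before injecting, pretreat separate dishes for six hours with 20 µM chloroquine or 20 mM ammonium chloride to block endosomal acidification. Stain for G3BP1 and TIAR. Persisting stress granules indicate that protection is not due to lost PKR activation.

3. Stimulate TLR3 with 5 µg/ml poly I:C in the medium, looking for nuclear IRF-3 without granules. Separately, activate a gyrase B–PKR fusion in PKR knockouts with 10 nM coumermycin. Include a kinase-dead control, and raise the dose to check that partial killing is a plateau.

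4. Compare each stimulus with both together in the fusion cells. Combined fractional survival below the product of the separate survivals suggests synergy, which should vanish without TRIF.

5. Blot both cFLIP isoforms and cleaved caspase 8. Cycloheximide or cFLIP knockdown should sensitise cells to external poly I:C, while extra cFLIP should partly rescue combined stimulation.

6. Delete TLR3 itself, since TRIF loss and nonspecific drugs only implicate it indirectly.

Bovine cells may differ from HeLa in TLR3 and cFLIP levels, and how injected RNA would reach endosomes is unknown. For now, report that cytoplasmic delivery induces apoptosis and leave the sensing site open.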